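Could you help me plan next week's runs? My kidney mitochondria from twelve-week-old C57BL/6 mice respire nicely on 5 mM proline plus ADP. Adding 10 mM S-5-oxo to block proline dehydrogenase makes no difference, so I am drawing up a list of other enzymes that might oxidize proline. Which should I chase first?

Keep proline dehydrogenase at the top of your list. S-5-oxo at that dose inhibits proline respiration in mouse liver mitochondria but generally misses it in kidney. The older inhibitor tetrahydro-2-furoic acid (THFA) works in both. The difference is unexplained and documented by only one laboratory, so check it in your own animals.

On Monday, prepare kidney and liver together. Supply only 5 mM proline and 2 mM ADP, then titrate THFA through 2, 5 and 10 mM. Don't vary proline, since the two compete. Repeat S-5-oxo in parallel chambers, where liver will show whether your stock is active.

On Tuesday, compare equal doses of the inhibitors in alamethicin-permeabilized mitochondria with 10 mM proline, detecting the product with 2-aminobenzaldehyde at 440 nm.

On Wednesday, follow membrane potential. Polarization from proline should persist through rotenone and atpenin A5, then collapse with myxothiazol.

If that holds and THFA suppresses the responses, assign them to proline dehydrogenase. Your S-5-oxo traces would then give you no reason to hunt for another enzyme.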